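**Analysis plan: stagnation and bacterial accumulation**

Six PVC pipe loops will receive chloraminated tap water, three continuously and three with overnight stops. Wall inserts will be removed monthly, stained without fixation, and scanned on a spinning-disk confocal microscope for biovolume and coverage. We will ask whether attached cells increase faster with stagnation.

Each insert will be divided between imaging and cell recovery by sonication and scraping. Total and intact flow-cytometric counts and intracellular ATP will be normalised to sampled area.

Images alone could conceal a difference. In one chloraminated supply, large clusters on PVC can look hollow and biovolume can understate cell accumulation. Whether this reflects unstained interiors or slower matrix development remains open. We will check for the same divergence in our loops, treating biovolume as descriptive. The stagnation effect will be judged from each loop's count and ATP trends.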